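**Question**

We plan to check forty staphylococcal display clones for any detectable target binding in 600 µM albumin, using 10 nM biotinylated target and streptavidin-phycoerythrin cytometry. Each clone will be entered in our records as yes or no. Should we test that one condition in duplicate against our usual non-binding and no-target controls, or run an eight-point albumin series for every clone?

**Best answer**

Your tubes will hold far more albumin than anything that you are measuring, and at such ratios a background substance's small effects can distort a readout. In this format, albumin can make target binders brighter, for reasons not yet established. That misleads people who compare intensities across concentrations to judge affinity or partial competition.

For it to change your answer, though, it would have to create signal without target binding, and the enhancement leaves non-binders at background. A clone that stands clear of your controls is binding target in 600 µM albumin, however much the medium has helped. That is all your records will claim.

Use the single condition. Run the duplicates and usual controls in the same albumin buffer, and score a yes wherever both replicates clearly exceed background.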